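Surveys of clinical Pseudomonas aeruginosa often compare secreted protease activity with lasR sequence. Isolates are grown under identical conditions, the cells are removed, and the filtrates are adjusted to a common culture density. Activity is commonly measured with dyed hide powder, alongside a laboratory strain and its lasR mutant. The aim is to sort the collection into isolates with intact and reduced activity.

The controls in this design represent one genetic background, whereas the isolates represent many. Hide powder reveals lasR-associated protease loss in some backgrounds and misses it in others. A successful control pair can therefore accompany false intact calls. How often this occurs is poorly established, but it can be checked locally by testing clinical parent and mutant pairs on all three of hide, casein and elastin.

Classification should rest on the latter two. For casein, apply 30 µL of filtrate to a 6 mm disk on skim milk agar, incubate at 37°C for 16 hours, and record the zone diameter less the disk. For elastin, shake filtrate with buffered Elastin-Congo Red at 37°C for 6–18 hours, pellet the solids, and measure blank-corrected A495. Express both against a wild-type dilution curve.

No universal cutoff exists. Set each between proficient and deficient controls, allowing for scatter and without consulting genotype. Isolates are intact when both activities persist and reduced when both are low. Repeat discordant results. A normal hide value never overrides two low results.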